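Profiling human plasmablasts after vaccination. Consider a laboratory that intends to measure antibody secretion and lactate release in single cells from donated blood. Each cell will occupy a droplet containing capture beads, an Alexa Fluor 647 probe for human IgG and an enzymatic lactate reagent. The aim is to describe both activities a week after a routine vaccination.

Two working assays may interfere when combined. With mouse splenic B cells and the Sigma MAK064 kit, this dye fades in roughly 10–60% of occupied droplets, making IgG unmeasurable. Human cells therefore warrant a check, which empty droplets cannot provide.

Image the probe with cells plus kit, cells alone, and kit plus lactate without cells, including the most activated samples. Record whole-droplet intensity about every ten minutes, because bead-to-droplet ratios can mask dye loss. Percentage loss is 100 × (initial intensity − lowest later intensity) / initial intensity. Flag values above the median plus three standard deviations of occupied, kit-free droplets, and exclude tracking errors as their cause.

A combination that stays stable with live cells is usable. If the cell-free mixture also fades, try another dye or kit and retest on cells. Where only cells plus kit fade, report the flagged fraction and list those cells' IgG as unmeasurable. Retain their lactate values, since in the mouse system exclusion favours low lactate release, and describe the donor's IgG secretion from a parallel kit-free run.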